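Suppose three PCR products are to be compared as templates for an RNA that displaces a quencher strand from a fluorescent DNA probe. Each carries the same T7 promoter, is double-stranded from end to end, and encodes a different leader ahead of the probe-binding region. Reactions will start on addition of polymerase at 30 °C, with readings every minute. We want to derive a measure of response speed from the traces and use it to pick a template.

A hasty analysis would rank the templates by final brightness, which can be identical for fast and slow reactions. To see why, follow the signal. Polymerase makes RNA, RNA opens probes, and fluorescence climbs until the probes run out. The plateau then reflects the probe supply.

Let F₀ be the signal from closed probe and F₁ the signal from fully opened probe. Because fluorescence rises linearly with opened probe, the fraction opened is f(t) = (F(t) − F₀)/(F₁ − F₀). The half-time is the time at which f reaches 0.5. It includes lag, transcription and displacement, so it measures the whole response.

Promoter construction would enter this argument if an added oligo completed the promoter and left a nick at −12. At 30 °C, a non-template nick there takes about twice as long to give a response as a template nick. These PCR products have two continuous strands, so there is no placement to choose or correct for.

Run them at equal concentrations with one enzyme batch, and pick the template with the shortest half-time.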